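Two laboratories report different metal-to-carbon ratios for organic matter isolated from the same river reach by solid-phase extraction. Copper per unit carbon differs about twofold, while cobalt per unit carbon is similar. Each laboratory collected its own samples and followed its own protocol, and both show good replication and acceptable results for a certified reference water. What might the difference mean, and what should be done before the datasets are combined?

The likeliest explanation is that the protocols isolate different copper fractions, so do not pool the copper data yet. Loading pH and acid rinses are the first suspects, because acid strips some copper from organic matter, while cobalt can persist in inert complexes. A lower ratio need not mean less copper recovered. PPL sorbent retains much more organic matter from fresh water at pH 2 than at pH 8, and cobalt yield tends to keep pace while copper yield rises less. Sorbent and carbon loading also matter. A certified water usually checks only the metal measurement, and replication shows only precision.

Alternatively, the waters really differed, since flow, season and discharges can change copper independently of cobalt. A consistent copper blank is the third candidate. A carbon measurement error is unlikely, as it would shift both ratios.

First compare protocols, full procedural blanks, carbon recoveries, and the original dissolved copper and DOC concentrations. If loading pH is responsible, expect higher carbon recovery alongside the lower copper ratio. Then have both laboratories extract one split, filtered sample in triplicate and exchange the extracts. A difference that follows the extracting laboratory implicates the protocol or its blank, while one that follows the measuring laboratory is analytical. Agreement throughout points to the original sampling, storage or real river variation.

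If the protocol is responsible, agree on one for future work, and convert old results only if the factor holds across several contrasting samples. Otherwise, report copper separately by method. Cobalt-to-carbon ratios can be combined if they also agree in the split test, keeping laboratory as a factor in the analysis. Check extracted cobalt per litre separately, as it can differ severalfold despite matching ratios.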